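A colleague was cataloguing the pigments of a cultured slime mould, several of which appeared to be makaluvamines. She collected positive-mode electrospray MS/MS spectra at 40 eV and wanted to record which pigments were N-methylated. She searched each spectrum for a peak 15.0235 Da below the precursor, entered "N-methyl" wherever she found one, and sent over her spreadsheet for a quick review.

Those entries need reassigning. Pyrroloiminoquinones without any methyl group, including makaluvamine I, can lose •CH₃ and CH₄ at this energy, apparently because the core rearranges. She should establish each pigment's class and precursor formula, then look for an extra CH₂ (14.0157 Da) over the unmethylated parent in both the precursor and the core fragments. The protonated makaluvamine core moves from m/z 188.0818 to 202.0975. Once other sources of that carbon are considered, such agreement supports "putative N-methyl", as does a matching N-methyl reference spectrum. Rows resting on methyl loss alone should read "unassigned".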